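An electrophysiologist who knows the G42 mouse from neocortex would expect its fluorescent neurons to fire rapidly everywhere. In the olfactory piriform cortex, though, the glowing cells are a slower population with broad spikes. What a transgene selects in one place is no inventory of what it selects elsewhere. I thought of this on reading your outline.

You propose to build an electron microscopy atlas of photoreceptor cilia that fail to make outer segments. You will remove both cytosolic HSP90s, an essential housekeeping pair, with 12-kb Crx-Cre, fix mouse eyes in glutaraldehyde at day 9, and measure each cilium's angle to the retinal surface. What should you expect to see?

You too are taking a transgene's best-known cells for its whole range, and any others will contribute effects under their name. Your neocortex is the photoreceptor layer, and your piriform cortex is the pigment epithelium and brain, where this driver also recombines. Expect photoreceptors curled into whorls, and stunting in pups kept longer. You would record scattered angles and could wrongly infer that photoreceptors use HSP90 to aim their cilia. The whorls may come from epithelial deletion, though Cre timing or efficiency could matter.

Please request the 219-kb BAC-Crx-Cre instead. With it, outer segments still fail, as your atlas requires, but layering and growth stay normal. Have the supplier confirm the construct, check in a tdTomato cross that photoreceptors are red and the epithelium is not, and keep your day 9 collection, since few photoreceptors may remain by day 17.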